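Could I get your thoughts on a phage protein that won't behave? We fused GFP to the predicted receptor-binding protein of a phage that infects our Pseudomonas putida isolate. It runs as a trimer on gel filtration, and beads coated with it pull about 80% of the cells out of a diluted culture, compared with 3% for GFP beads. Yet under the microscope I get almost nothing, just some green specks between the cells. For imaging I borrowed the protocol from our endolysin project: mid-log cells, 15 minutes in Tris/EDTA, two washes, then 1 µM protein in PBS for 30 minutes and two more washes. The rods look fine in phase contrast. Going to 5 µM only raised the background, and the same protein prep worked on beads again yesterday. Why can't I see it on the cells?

The Tris/EDTA step is probably stripping off your receptor. Endolysin protocols use it to disrupt the outer membrane and expose peptidoglycan, but it releases lipopolysaccharide (LPS), which many Pseudomonas phages bind. The rods would still look normal, and the specks could be protein bound to shed membrane. Your bead result argues that the protein itself is fine.

Split a culture grown as for the bead assay, and give only half the Tris/EDTA. Wash the other half in growth medium or HEPES-buffered saline with 5 mM magnesium chloride and 1 mM calcium chloride. Label both in that buffer with 0.5 to 1 µM protein for 20 minutes, wash once and image promptly, with GFP alone as a control. Spin the protein for ten minutes at top speed beforehand, since aggregates also make specks. Outlines on only the untreated cells would confirm the cause.

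If both halves stay dark, the protein may be coming off during washing, because a bead holds on through many weak contacts and a lone trimer cannot. Try imaging at 100 to 200 nM without washing.

Failing that, the receptor may be sparse, as capture needs only a few per cell. Look for faint polar spots, and boost the signal with a bright anti-GFP antibody.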